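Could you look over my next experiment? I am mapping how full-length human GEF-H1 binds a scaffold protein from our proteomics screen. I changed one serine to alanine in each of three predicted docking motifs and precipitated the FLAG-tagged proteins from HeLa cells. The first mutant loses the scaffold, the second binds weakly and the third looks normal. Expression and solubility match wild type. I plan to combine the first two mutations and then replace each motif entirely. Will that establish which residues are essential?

Your full-length bait still contains S886, whose phosphorylation holds GEF-H1 inactive on microtubules. A substitution hundreds of residues away can raise that phosphorylation and abolish binding without removing a contact. S399A does this to the IKKε interaction. Expression and solubility controls can miss the effect, and your combined mutants would have the same ambiguity. Test each mutation with and without a phosphorylatable S886 first.

1. Confirm the site's number in your isoform before ordering primers.
2. Assemble wild type, S886A, your three singles and each single combined with S886A. That is 2n + 2 constructs for n candidates, or eight here. Any later whole-motif replacements need the same pairing.
3. Transfect and precipitate all eight together. Blot the precipitates for FLAG, scaffold and phospho-S886, using S886A as the negative control for the site-specific antibody.
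4. Divide the scaffold and phospho-S886 signals by precipitated FLAG. Compare singles with wild type and doubles with S886A, since lifting inhibition may increase binding by itself.
5. Interpret each pair. If phosphorylation rises in the single and binding returns in the double, that serine probably acts through regulation and is not essential, although other residues in its motif may be. Partial recovery allows both regulatory and contact roles. Loss on both backgrounds fits a contact, once you have excluded misfolding.
6. Probe for a second partner to learn whether the defect is selective.
7. Measure downstream signalling separately, because a double mutant can regain binding yet signal poorly. Do not use exchange activity as a proxy for binding either, since catalytically inactive GEF-H1 can still bind a partner.

The evidence for this effect is mostly qualitative and comes from overexpressed protein, so it may not extend to your scaffold. These eight constructs will let you check, though co-immunoprecipitation alone cannot show that a contact is direct.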